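When a sample's brightness changes, how do you know which ingredient changed? In gels of silk and tissue matrix, rising fluorescence is taken to mean crosslinking. Yet the matrix has a glow of its own, which drops when the crosslinking reagents go in, possibly through oxidation. Subtract the starting value and you can get apparently negative crosslinking.

Or consider a probe painted on tissue to reveal a tumour enzyme. It is supposedly dark until activated, but the unreacted molecules emit a little, and wherever they pool you record enzyme activity that isn't there. Both methods charge the target with a change in somebody else's light.

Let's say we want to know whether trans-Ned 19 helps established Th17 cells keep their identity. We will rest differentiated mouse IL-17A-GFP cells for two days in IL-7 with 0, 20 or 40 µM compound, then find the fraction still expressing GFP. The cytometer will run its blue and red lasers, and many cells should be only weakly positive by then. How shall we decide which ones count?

Once again there are two emitters in the sample, because the drug itself fluoresces, and we are deliberately varying one while measuring the other. Like the gel's reagents, our treatment can alter the background. Like the unreacted probe, it adds light. Cells that have lost their reporter could therefore seem to have kept it, and we would credit the drug with stabilising them.

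Spectral intuition won't rescue us. Although trans-Ned 19 is a UV-excited compound, it can register as GFP with no UV laser running, and a vehicle gate can then yield a false gain that repeats nicely and grows with dose. So we differentiate and rest GFP-negative Th17 cells alongside, giving them 0, 20 or 40 µM for the same two days, with the same washes and detector settings. A reporter cell counts as positive only if it exceeds the 99.5th percentile of the negative cells that shared its dose.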